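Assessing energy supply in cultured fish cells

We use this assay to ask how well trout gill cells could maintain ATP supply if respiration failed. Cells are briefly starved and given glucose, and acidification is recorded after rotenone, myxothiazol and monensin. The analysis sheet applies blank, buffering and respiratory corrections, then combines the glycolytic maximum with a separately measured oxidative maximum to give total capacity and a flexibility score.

1. Include wells fed solely glutamine and wells fed solely pyruvate, because apparent glycolysis can survive the sheet's corrections even without sugar.
2. Starve, inject and read them exactly like the glucose wells, since this background may emerge only after dosing.
3. Record their apparent capacity beside the glucose value, with the ratio. Plan for about one sixth, but rely on your measurement, as that figure is unestablished in fish.
4. Run the sheet with and without subtracting this background, because it may differ when glucose is present. Accept only those claims about capacity or flexibility that hold both ways.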